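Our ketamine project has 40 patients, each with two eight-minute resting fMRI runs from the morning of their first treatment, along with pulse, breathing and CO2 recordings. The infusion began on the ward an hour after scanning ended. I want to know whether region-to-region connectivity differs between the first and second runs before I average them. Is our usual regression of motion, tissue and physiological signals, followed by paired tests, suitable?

Yes, it is. Extra care is needed when one scan is acquired under a drug that changes physiology or movement. The conditions then contain different amounts of structured artefact, and the apparent direction of change can depend on whether independent component denoising is used. Both of your runs ended before anyone received ketamine, so the drug cannot have created that imbalance. You do not need a comparison of several pipelines for this question.

Apply your usual regression identically to both runs, filtering the data and regressors in the same way. Use your normal motion exclusions, and look at head movement in each run as routine quality control. Extract the regional time series, correlate them, and calculate atanh(r_run2) − atanh(r_run1) for every connection. Test these differences against zero across patients with false discovery rate correction.

Look at the effect sizes and confidence intervals as well, because a nonsignificant test does not establish equivalence. If the differences are too small to matter for your purpose, average the two Fisher-transformed matrices as each patient's pretreatment estimate.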